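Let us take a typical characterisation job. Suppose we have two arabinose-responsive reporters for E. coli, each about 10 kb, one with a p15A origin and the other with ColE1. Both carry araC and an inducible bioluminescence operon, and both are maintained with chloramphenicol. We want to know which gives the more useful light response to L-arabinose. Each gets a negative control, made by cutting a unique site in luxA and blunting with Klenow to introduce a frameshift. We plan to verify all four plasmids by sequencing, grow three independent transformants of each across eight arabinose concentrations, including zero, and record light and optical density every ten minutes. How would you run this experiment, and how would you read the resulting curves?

I first wonder whether the frameshifted controls are well matched. A few bases in luxA leave the origin untouched, so copy number should barely change. Losing luciferase activity, and perhaps some downstream expression, could lighten the burden, but these controls only measure dark background. Even a noticeable growth difference would hardly alter that. Leakiness comes from each intact reporter without arabinose.

I also need light to track expression. Unlike a stable fluorescent protein, luciferase needs continuing supplies of oxygen, reduced flavin and aldehyde. Aerated, growing E. coli provides these, so I would simply avoid reading a stationary-phase fall as promoter shutoff.

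I would run the plan in one host, preferably unable to catabolise arabinose, using glucose-free medium with chloramphenicol. I would induce in early exponential phase with zero and seven log-spaced concentrations, roughly 0.0001% to 0.2%, shaking in opaque-walled, clear-bottomed plates at a temperature suited to the luciferase, with dark controls away from bright wells.

After subtracting background, I would divide light by blanked optical density and compare dose responses at matched growth phase. I expect ColE1 to be brighter, with more leak and burden, and p15A to be dimmer with a lower baseline. The more useful reporter gives the best separation from its uninduced signal over the concentrations of interest while still growing well.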